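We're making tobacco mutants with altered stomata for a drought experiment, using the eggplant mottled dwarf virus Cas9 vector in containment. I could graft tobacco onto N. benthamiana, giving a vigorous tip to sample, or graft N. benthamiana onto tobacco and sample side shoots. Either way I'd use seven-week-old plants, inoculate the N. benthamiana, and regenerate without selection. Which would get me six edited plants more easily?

Your options differ in which way the vector must cross a junction. It's natural to favour the route towards the strongest sink, but a good destination for sap need not become the most thoroughly infected tissue.

The vigorous tip is that sink, and choosing it would forfeit roughly two thirds of your editing. Tobacco does better below the union, probably because infection there is more extensive, although this hasn't been widely tested.

Take your second option. Leave several leaves and buds on the tobacco, heal the graft for seven days, and inoculate two scion leaves. After about five weeks, sequence symptomatic side-shoot leaves and culture the most edited. Expect edited plants at half the leaf frequency, since infected cells apparently regenerate less well. With 50% indels, six plants take about 24 shoots, so grow 35.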